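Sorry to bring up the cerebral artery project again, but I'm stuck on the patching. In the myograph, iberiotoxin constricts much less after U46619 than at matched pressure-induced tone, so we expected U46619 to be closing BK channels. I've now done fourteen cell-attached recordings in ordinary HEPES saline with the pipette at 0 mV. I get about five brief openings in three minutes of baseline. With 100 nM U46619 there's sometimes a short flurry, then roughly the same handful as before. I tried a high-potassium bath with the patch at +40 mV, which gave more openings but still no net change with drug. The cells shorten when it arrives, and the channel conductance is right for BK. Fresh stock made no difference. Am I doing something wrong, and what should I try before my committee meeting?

Your technique sounds fine, but this protocol can hide inhibition. You can't measure a fall from five openings, and the flurry and shortening suggest that U46619 raises calcium, which opens BK and could cancel inhibition even at +40 mV. Alternatively, it could suppress calcium sparks, which largely drive BK in pressurized arteries and which a cell-attached patch mostly misses.

Masking isn't established for U46619, but it's quickest to test, so I'd work in this order.

1. Hold calcium high first. Record cell-attached at 0 mV in saline with 1.8 mM calcium, add 1 µM ionomycin, and once activity plateaus, add U46619 with ionomycin still present. This provides activity to inhibit and limits further calcium rises, whereas removing calcium could disable the signaling. Compare NPo over three to five minutes per period, longer if openings are sparse. Run vehicle controls for rundown, watch unitary amplitude for voltage shifts, and confirm by imaging that calcium stays steady.
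2. If nothing changes, record spontaneous transient outward currents (STOCs), which report spark-driven BK activity. Use perforated patch with about 200 µg/mL amphotericin B, physiological saline, and a holding potential of -40 mV, or -20 mV if events are sparse. Take five minutes each of baseline and 100 nM U46619, then wash out and finish with 1 µM paxilline. Aim for six to eight cells from at least three animals, plus vehicle controls. Lifting the cell slightly helps the seal survive shortening.
3. If STOCs decline, test the store with a rapid 10 mM caffeine pulse, with and without U46619. Fewer STOCs with a preserved caffeine response suggest spark inhibition. A smaller response suggests depletion, best confirmed with a calcium indicator.
4. If STOCs only get smaller, measure paxilline-sensitive current during voltage steps in perforated patch, with sparks suppressed by 10 µM ryanodine, before and after U46619.

If patching won't cooperate in time, use the myograph. Spark suppression predicts that ryanodine, like iberiotoxin, will constrict less after U46619. Also check that 60 mM potassium constricts those vessels further, to exclude a ceiling effect.

For the committee, show the myography and paired NPo values at +40 mV, then present calcium masking and spark suppression as your next hypotheses. Inhibition in ionomycin would show that U46619 can close BK at high calcium, though not how much it does so in the artery.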